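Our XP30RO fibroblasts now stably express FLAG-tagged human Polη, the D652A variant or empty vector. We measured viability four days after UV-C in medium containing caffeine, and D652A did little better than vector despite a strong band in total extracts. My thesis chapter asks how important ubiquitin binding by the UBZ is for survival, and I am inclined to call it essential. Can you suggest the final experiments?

Build Polη 1–511 with a C-terminal nuclear localization signal and test its rescue. This UBZ-free protein can protect considerably, whereas point mutants can accumulate poorly on chromatin, making binding look essential. Include a full-length PIP2 mutant to account for the missing PCNA-binding box. For every line, with and without UV, extract with mild detergent and immunoblot what micrococcal nuclease releases from the pellet. If D652A is depleted and rescues worse, judge the UBZ approximately by truncation versus PIP2 mutant. Finally, compare the PIP1/PIP3-mutated truncation with the full-length triple PIP mutant. Weaker rescue by the former supports a contribution hidden by redundancy.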